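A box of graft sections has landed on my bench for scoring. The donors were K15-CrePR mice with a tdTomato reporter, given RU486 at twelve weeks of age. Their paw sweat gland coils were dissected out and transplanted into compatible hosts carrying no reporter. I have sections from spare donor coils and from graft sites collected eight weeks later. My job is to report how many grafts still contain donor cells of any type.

Rejecting these grafts because the donors were induced as adults would waste valid data. I would want induction at postnatal days 5–9 if I were claiming a luminal origin, since adult K15-CrePR induction also marks myoepithelial cells. My question covers any donor cell, however, and a red cell from either layer answers it. I will report grafts containing red cells over all grafts examined, noting that unlabeled survivors go undetected. Labeling with this line varies between labs, so I will check the spare coils for robust signal and then score as usual.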